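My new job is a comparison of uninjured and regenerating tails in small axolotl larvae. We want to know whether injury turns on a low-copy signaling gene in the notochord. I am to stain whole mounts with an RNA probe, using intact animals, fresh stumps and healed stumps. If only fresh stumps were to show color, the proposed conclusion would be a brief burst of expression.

What else could draw that picture? In Xenopus laevis, one protocol can stain freshly cut notochords, leave healed ones faint and leave intact ones blank. The evidence is qualitative and comes from frogs, but my three groups have the same layout, so poor detection could pass for a burst.

I need to separate injury in life from an opening in the specimen. A cut made after fixation can't induce a gene. So I'll fix healed stumps and intact larvae, then cut across the notochord in half of each. All get antisense and sense probes under our usual conditions, with fresh stumps confirming the run. Color shared with sense controls is background.

Should cut and uncut samples both be faint, I'll try longer development, tuned on healed stumps and matched in the sense controls, before entertaining low or falling expression. Should both stain specifically, our protocol stays. Should only the cut ones stain specifically, access is limiting, and I'll judge the burst using only specimens opened after fixation.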